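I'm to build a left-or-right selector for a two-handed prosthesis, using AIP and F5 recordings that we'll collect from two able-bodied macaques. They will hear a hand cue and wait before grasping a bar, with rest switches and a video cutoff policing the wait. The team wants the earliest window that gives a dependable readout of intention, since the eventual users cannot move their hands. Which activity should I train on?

If I simply pick the earliest accurate window, I could be relying on movements our users can't make. Even under a 1–2% cutoff, delay motion can predict the hand about three times in four. I can't say how common that is, with only one macaque to go on. A short burst of hand tuning can accompany it, perhaps driven by the movements, perhaps a true cue or selection signal peculiar to that animal or hemisphere.

So my first request is that the rig keep continuous motion. I'll take the reference before the cue, since a later one could hide a shift that has already happened.

Most hangs on the next step. For each monkey, I'll give a cross-validated linear classifier only the motion from accepted trials and ask it for the instruction, throughout cue and delay. Shuffled labels give me the comparison. Reliably beating them warns me of a confound but cleans nothing. If one monkey's motion is uninformative, I'll see whether it has the early tuning anyway.

I also want to know what both monkeys share. I'll fit demixed principal components to the pooled data and to each monkey, retain pooled components with a correlation of 0.6 or better to a component in both, and reconstruct from those. That removes most of an animal-specific hand transient while preserving F5's delay hand tuning. I should lose around 5% of the variance, little of it about hand. I mustn't be impressed when the monkeys then agree, as I partly arranged that, or conclude that what I removed was movement.

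For a monkey with informative motion, I'll compare firing between instructions in motion-matched trials, then in random draws of the same size.

My rule is settled. With motion at the shuffled level, I'll choose the window normally. Otherwise, I'll drop tuning that only matching eliminates and train on the earliest that persists, describing it as a candidate cue or selection signal.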